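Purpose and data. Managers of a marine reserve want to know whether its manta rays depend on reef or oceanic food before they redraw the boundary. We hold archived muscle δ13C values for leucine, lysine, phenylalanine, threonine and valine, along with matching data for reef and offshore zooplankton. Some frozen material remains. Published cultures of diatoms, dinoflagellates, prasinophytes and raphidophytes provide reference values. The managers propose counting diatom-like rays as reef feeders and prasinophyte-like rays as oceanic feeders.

The archive lacks isoleucine, and the boundary advice rests on the two algal groups expected to overlap without it. Separation can survive omitting lysine, but this panel could make the count of reef feeders largely arbitrary.

Panel check. We will fit linear discriminant models to the cultures with and without isoleucine, each time subtracting every sample's mean over the panel in use and dropping one redundant column. We will compare leave-one-out confusion between diatoms and prasinophytes specifically. Evidence for the overlap comes from one library, so this check precedes any assignment.

Decision. If the pair merges, we will reanalyse the frozen material for all six amino acids. Failing that, we will pool the pair, infer no habitat from that label, and compare individual centred amino acids among rays and zooplankton groups.

Habitat. Material permitting, we will also train directly on zooplankton of known habitat, adding phenylalanine and lysine δ15N.

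Reporting. We will flag rays far from every reference cluster. Assignments will express resemblance and will not be converted into percentages of reef food.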